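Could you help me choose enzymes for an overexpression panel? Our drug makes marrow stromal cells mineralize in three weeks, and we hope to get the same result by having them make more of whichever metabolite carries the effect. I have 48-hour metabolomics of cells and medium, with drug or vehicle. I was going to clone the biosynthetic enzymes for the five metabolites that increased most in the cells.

Establish which metabolite works before cloning anything. Your five may be side responses, while the useful one may have dropped in cells because they release it.

First, find a drug relative that reaches the target but does not cause mineralization. Run a small targeted experiment with baseline, vehicle, drug and relative, covering your significant decreases as well as increases. Using ANOVA and Tukey's test, give priority to metabolites for which the drug differs from both controls and the relative resembles vehicle. Shared responses go last, however large.

Next, integrate each candidate in the raw medium files by mass and retention time, with no intensity cutoff. Dilution can keep a released molecule out of the processed table. Promote those that rise outside, but retain those you cannot detect.

Then add the exact leading molecules across doses, scoring mineralization and viability. Build your panel around the ones that work. Support for this ranking is limited, and a cellular drop may mean reduced synthesis, so trace labeled precursors and measure the biosynthetic enzyme before committing to a construct.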